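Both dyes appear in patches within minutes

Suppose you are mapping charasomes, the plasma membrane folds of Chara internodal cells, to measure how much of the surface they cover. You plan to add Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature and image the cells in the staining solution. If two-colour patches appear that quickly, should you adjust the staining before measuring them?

No adjustment is needed. A brief warm exposure causes trouble when you score Chara endosomes, where many Alexa-positive puncta show no FM4-64 and can be mistaken for evidence of sorting. That work calls for 45 minutes of loading on ice and a chase of about 40 minutes at room temperature. Charasomes, however, are open to the outside, so both labels reach them without endocytosis, and prompt staining is normal. Stain at room temperature as planned, leave the cells in the dye solution, and measure the patch area at the cell surface.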